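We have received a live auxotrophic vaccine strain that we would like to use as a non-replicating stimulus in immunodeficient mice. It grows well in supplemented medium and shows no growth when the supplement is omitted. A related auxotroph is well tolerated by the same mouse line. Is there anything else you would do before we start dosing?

An auxotroph that cannot grow without its nutrient may still multiply on traces in a host, and related strains can differ thirtyfold in how much they need. Wash your strain and the tolerated one, then grow both across twofold nutrient dilutions, including zero. Find where each first exceeds its zero control. If yours starts far lower, assume it can replicate in mice without reverting, and prefer the stricter strain. No safe cutoff is established, so pilot your actual dose and genotype for at least four weeks, tracking burden, with wild-type controls and humane endpoints.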